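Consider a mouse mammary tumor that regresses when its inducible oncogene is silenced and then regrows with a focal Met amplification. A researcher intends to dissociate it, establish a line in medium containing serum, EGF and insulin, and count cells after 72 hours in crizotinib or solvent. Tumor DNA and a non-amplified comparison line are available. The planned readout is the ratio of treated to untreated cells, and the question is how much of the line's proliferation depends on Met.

Start with N cells that undergo d doublings in solvent, where d = log2(final count/N). If the drug prevents a fraction f of those doublings without killing cells, then:

treated/control = [N × 2^(d(1 − f))]/[N × 2^d] = 2^(−fd).

Complete arrest therefore gives a ratio of one eighth when d is three, but nearly one when d approaches zero. The readout depends on control growth.

That growth can depend on HGF. Amplification multiplies receptors, which may still need ligand. Culturing can remove the stromal supply, and serum, EGF and insulin may not compensate, so sensitive cells can appear unaffected.

Three steps follow:

1. Supply 250 ng/mL HGF from initial plating, since stalled cells could be outgrown. Maintain a smaller culture without it and compare both cultures' copy numbers with the tumor's.
2. Test both lines with solvent and 500 nM crizotinib, each with and without HGF.
3. Estimate f = 1 − d(drug)/d(solvent) within each HGF level, only where controls clearly grew.

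The arithmetic is general, but evidence for HGF dependence is slight and conflicts across labs. Check it by comparing your two solvent conditions.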